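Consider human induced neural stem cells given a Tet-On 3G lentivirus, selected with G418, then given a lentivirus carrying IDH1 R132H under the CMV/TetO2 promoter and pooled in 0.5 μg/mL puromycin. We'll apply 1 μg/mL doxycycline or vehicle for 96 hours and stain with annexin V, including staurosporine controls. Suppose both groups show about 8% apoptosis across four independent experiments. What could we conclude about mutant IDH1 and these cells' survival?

The comparison depends on doxycycline changing how much mutant IDH1 the cells make, so the first thing I would question is expression in the vehicle group. A little promoter leak could matter, since the enzyme's product, D-2-hydroxyglutarate, accumulates, although a strongly induced system would usually still give a useful contrast.

Here, though, the components are mismatched. Tet-On 3G is an activator that binds in the presence of doxycycline and drives a minimal promoter such as TRE3G. CMV/TetO2 is a full-strength CMV promoter with two operators, and it is off only when the Tet repressor, TetR, occupies them. Nothing you describe supplies TetR, and Tet-On 3G does not substitute for it. Unless your vector also encodes the repressor, expect constitutive expression in both groups. Doxycycline might shift that level somewhat by recruiting the activator, but there would be no off state.

The groups therefore differ mainly in drug exposure, and any effect of mutant IDH1 cancels out. Its expression would also have begun at transduction, so sensitive cells could have died during puromycin selection, leaving a tolerant pool. Staurosporine shows that the stain detects apoptosis but addresses neither problem.

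Matching values of 8% would show only that 96 hours of doxycycline does not detectably change apoptosis in this pool. You could not conclude that mutant IDH1 is neutral for survival, because cells lacking it might sit above or below 8%. Check the vector map, then compare parental, vehicle and doxycycline cells by R132H-specific immunoblot and D-2-hydroxyglutarate assay. I expect both transduced groups to be clearly positive. If so, move the gene under TRE3G, or establish TetR cells before introducing the present construct, and repeat with fresh pools, including wild-type IDH1 and empty-vector controls.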